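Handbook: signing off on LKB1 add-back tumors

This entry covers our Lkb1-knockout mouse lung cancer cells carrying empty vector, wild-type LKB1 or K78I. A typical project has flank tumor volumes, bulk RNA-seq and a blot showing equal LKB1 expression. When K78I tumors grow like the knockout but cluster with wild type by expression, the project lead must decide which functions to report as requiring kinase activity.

K78I reportedly retains roughly 10% activity despite its kinase-dead label. It can restore transcription and anti-PD-1 sensitivity while leaving growth unchecked.

1. Add D194A at matched protein levels, because only an inactive allele tests kinase independence. Expect knockout-like transcription.

2. Compare phospho-SIK with empty vector on a blot sensitive below 10% of wild type, because residual activity varies.

3. Report rescue by K78I but not D194A as suggesting a low activity requirement. Reserve kinase independence for outcomes that both restore, since K78I alone can make catalysis look like scaffolding.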